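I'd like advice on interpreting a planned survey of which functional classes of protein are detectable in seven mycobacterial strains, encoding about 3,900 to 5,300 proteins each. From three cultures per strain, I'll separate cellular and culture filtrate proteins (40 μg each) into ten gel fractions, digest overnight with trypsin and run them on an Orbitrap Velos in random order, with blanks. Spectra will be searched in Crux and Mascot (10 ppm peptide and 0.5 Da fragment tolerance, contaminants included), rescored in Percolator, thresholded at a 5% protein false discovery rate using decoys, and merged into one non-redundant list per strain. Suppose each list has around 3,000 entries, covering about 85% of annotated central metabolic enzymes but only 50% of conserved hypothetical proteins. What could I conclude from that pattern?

A mycobacterium growing in culture needs its central metabolic enzymes every minute and keeps many of them abundant. It has less use for proteins that serve in a host or under particular stresses, probably including many conserved hypotheticals. During pelleting and washing it may run short of oxygen and begin a stress response, but it turns over most proteins slowly. Erasing this contrast, or creating it, would require hundreds of proteins to appear or vanish, which is implausible during an ordinary harvest.

Once extracted, an abundant enzyme offers the instrument many chances of detection, whereas a small, scarce or membrane-bound protein offers few. Such differences could explain much of the gap, so an undetected protein may still have been present.

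The 5% threshold admits roughly 150 false entries per 3,000, and somewhat more if separately filtered lists are merged. Even if 150 errors all fell among the metabolic enzymes, that would be an extraordinary concentration. False matches should instead scatter across the database, tending to inflate the poorly covered class and narrow the gap. They matter for individual identifications but are very unlikely to explain a 35-point difference.

The pattern therefore supports the conclusion that central metabolic enzymes are more readily detected than conserved hypothetical proteins under these conditions, probably through more consistent expression and greater abundance. It also provides evidence that about half the hypotheticals are translated, with single-peptide identifications the least secure. It does not show that the remainder are unexpressed, misannotated or dispensable.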